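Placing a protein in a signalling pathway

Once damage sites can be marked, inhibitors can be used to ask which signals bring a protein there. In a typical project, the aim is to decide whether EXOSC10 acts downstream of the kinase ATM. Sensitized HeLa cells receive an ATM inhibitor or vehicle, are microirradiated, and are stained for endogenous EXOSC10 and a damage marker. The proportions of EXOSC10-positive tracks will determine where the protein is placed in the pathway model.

The usual approach is to compare the two groups directly, but even the control then scores poorly. Nucleoli hold most of the EXOSC10 and overshadow its tracks, leaving little visible recruitment for an inhibitor to reduce. A real dependence can thus be missed.

Give both groups 40 nM actinomycin D for the hour preceding irradiation. This curbs RNA polymerase I and redistributes EXOSC10 to the nucleoplasm. Avoid stronger treatment, which also inhibits polymerase II and would depress recruitment in both groups. The proper control is vehicle plus 40 nM actinomycin D. Verify in unirradiated cells that redistribution is equivalent with and without the kinase inhibitor, and check background γH2AX.

Fix at 30 minutes and assess 20–30 cells per preparation in three experiments. Record the laser positions, because ATM inhibition can weaken γH2AX itself. The gain in visibility has not been quantified, so judge it against an irradiated dish lacking actinomycin D. Conclusions apply to pretreated cells, and any subsequent assays of RPA, RAD51 or repair efficiency should omit the pretreatment.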